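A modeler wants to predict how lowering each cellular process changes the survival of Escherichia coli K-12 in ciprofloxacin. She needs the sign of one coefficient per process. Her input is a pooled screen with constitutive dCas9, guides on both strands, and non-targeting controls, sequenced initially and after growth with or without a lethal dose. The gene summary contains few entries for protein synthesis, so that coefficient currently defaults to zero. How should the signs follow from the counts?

Suppose a guide costs s doublings per control doubling. After g control doublings, its relative abundance is 2^(−sg).

For a ribosomal gene, a guide pairing with the coding strand nearly stops growth. With s near 1, ten doublings deplete it about a thousandfold. The default zero therefore reflects missing data. A template-strand guide represses weakly, but this gene is so dosage-sensitive that physiology still changes. If s is 0.1, half its abundance remains, giving a measurable partial loss-of-function allele.

Averaging these classes would mix signal with counting noise. Instead, calculate R = log2(treated/untreated) from frequencies. Use coding-strand guides where at least two have adequate untreated counts, and separately score template-strand guides for essential genes that lost them. Standardize against non-targeting controls: Z = (gene mean R − control mean)/control standard deviation.

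Plot template-strand scores by process to obtain provisional signs. Translation should shift positively, probably because slower metabolism limits killing. A flat class remains undetermined.

Finally, d extra doublings in the untreated arm add roughly sd to R without any protection. Confirm the sign with absolute colony counts before fixing the coefficient.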